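Will something that forms early still be there when you want it? In worm embryos, the enzyme that unwinds DNA can assemble without becoming active. It is visible on chromosomes as replication begins, yet may be gone by mitosis, possibly through instability. Anything with a limited lifetime must be sought within it.

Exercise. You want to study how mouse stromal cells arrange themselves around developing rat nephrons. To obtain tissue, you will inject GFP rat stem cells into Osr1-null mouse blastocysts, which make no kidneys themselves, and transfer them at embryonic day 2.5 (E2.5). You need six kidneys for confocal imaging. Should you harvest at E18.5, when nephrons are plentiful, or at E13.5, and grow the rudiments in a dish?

Solution. Harvesting at E18.5 assumes, as the mitotic assay does, that what formed will persist. But rat cells make these kidneys only when they exceed roughly 30–40% of tail cells, and embryos at that level are reportedly lost after E14.5. The late harvest would probably leave you nothing to image.

The worm problem is solved just by looking sooner. Here it is the host that is short-lived, and the organ still needs time, so you must separate them. Dissect at E13.5, genotype the embryos, and compare kidney counts with tail chimerism by flow cytometry to identify rescued nulls. Keep their kidneys on filters in DMEM with 10% serum for five to seven days, then stain for WT1, PAX2 and LTL and image the surrounding stroma.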